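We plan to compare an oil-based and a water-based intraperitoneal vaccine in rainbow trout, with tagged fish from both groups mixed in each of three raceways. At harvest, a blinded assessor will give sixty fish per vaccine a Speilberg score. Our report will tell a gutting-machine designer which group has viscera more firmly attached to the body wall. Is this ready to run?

Raceway differences would ordinarily be my first concern, but both vaccines share every raceway. The use of a single score also gives me pause, because a measure that depends on one response misses effects that arise without it. In trout safety trials, this makes vaccines look too mild: pigment forms without adhesions but enters the Speilberg scale only at grades 5–6, while fluid and microscopic fibrin go unrecorded. Such trials must assess each separately.

That error, however, requires a question broader than the measure. Your designer is asking about attached viscera, and adhesions are exactly what the scale grades. A pigmented fish whose organs come away freely earns a low score, which is the right answer for this purpose.

Go ahead as written. Score the fish at harvest, compare the vaccines within raceways, and report the distribution of grades as the severity of adhesions at that time.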